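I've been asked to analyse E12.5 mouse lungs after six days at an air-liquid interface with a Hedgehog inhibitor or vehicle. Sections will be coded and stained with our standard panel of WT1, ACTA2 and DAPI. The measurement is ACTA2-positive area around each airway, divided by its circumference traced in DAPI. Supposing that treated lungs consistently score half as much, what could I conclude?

Scorer bias is the first objection anyone will make, and coding the slides answers it.

What makes me pause is that the panel comes from work on embryos, while the tissue will have spent days outside one. Markers can become unfaithful in culture, and altered staining then passes for missing cells. WT1 does become unreliable in these explants, like ALDH1A2 and KDR, so even controls may lack a mesothelial outline.

To mislead me, though, such a marker has to enter the measurement. WT1 supplies neither my numerator nor my denominator, and plays no part in choosing regions. ACTA2 keeps its in vivo pattern in this system, as do TAGLN, EMCN and POSTN.

However the WT1 channel looks, the ratio will be the same. I'll compare the groups as usual, with each lung as a replicate, and read a consistent halving as less ACTA2-positive airway smooth muscle after treatment.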